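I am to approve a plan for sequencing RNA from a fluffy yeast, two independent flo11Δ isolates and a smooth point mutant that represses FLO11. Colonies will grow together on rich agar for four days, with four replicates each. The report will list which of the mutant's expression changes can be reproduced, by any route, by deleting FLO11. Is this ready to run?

I pause at the use of one kind of deletion, since an alteration can remove several functions while just one gets the credit. A double mutation in the scaffold protein TKS5 makes lipid binding look essential for reaching endosomes, because it also breaks association with a protein partner.

Similarly, flo11Δ loses colony structure and probably feedback to its own regulators too. It alters many genes, whereas smoothness can alter few. To measure the effect of shape, I would need a smooth strain that retains FLO11 expression, such as cis3Δ.

But misplacing credit requires singling out one function, and this report counts every route. All consequences of losing the gene belong in the answer, so flo11Δ is exactly the right comparison. I'll approve the run unchanged, plot both genotypes' fold changes relative to the parent, and describe the overlap as reproduced by deleting FLO11.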